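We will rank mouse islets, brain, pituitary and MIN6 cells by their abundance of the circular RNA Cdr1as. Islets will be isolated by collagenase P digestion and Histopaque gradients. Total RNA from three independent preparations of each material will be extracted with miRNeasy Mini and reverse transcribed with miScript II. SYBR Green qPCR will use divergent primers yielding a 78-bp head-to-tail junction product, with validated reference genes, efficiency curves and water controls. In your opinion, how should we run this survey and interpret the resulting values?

Carryover of genomic DNA deserves a thought, because Cdr1as comes from a single exon. However, divergent primers face away from each other on the chromosome, and the head-to-tail junction is created by back-splicing. Residual DNA from the normal locus therefore cannot yield the 78-bp product, and it should not affect the ranking.

The design suits the question. Reverse transcribe equal amounts of intact RNA using the miScript HiFlex buffer, since HiSpec is intended for mature microRNAs. Run all four materials together with technical replicates, confirm a single melt peak of the expected product, and keep measurements within the range of the efficiency curves. Calculate efficiency-corrected quantities, normalise to the geometric mean of the reference genes, and plot the three preparations individually on a log scale. Tissue values average over several cell types, whereas MIN6 represents one cell line.

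Run the survey as planned and read the values as relative abundance of circular Cdr1as, ranking materials that separate clearly and treating those within preparation-to-preparation scatter as tied.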